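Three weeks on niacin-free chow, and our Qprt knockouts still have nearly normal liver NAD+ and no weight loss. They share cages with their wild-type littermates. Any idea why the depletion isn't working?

My best bet is that the wild-type littermates are supplying them. Those mice still make NAD+ from tryptophan, and their feces and soiled bedding give the knockouts a source of niacin. Gut bacteria also make nicotinic acid, so even the knockouts' own droppings contribute. House by genotype, change bedding two or three times a week, and use raised wire floors if your protocol allows.

Next I'd check the diet. Grain-based chow with no added niacin still contains plenty, and ordinary casein can carry traces. You want a purified diet made with vitamin-free casein or free amino acids. Ask for a niacin assay on your lot, and remove treats, diet gels and edible bedding such as corncob. Restricting tryptophan shouldn't be necessary with a complete Qprt block.

Three weeks may also be too short, particularly in adults, which recycle nicotinamide efficiently and have little growth to support. Weanlings generally become deficient sooner, and weight loss can lag behind the biochemistry.

To separate these, rehouse half the knockouts now and leave the rest with wild types, all on the same diet lot. Measure whole-blood NAD+ and urinary methylnicotinamide and its pyridones at baseline and weekly for three weeks. The urinary metabolites usually fall before tissue NAD+ does. A fall only in separated mice implicates the cage mates, while continued excretion in both groups points to diet or gut bacteria. If excretion is already barely detectable, they probably just need longer. Check quinolinate in the first urine samples too: it should be markedly elevated in knockouts, and if it isn't, recheck genotypes and liver QPRT protein.

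If separation and a verified diet both fail, try antibiotics in a small cohort to test the microbial contribution, bearing in mind that they affect weight themselves. Weigh daily once they're separated, and have humane endpoints and a nicotinic acid rescue agreed, because they can decline quickly.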